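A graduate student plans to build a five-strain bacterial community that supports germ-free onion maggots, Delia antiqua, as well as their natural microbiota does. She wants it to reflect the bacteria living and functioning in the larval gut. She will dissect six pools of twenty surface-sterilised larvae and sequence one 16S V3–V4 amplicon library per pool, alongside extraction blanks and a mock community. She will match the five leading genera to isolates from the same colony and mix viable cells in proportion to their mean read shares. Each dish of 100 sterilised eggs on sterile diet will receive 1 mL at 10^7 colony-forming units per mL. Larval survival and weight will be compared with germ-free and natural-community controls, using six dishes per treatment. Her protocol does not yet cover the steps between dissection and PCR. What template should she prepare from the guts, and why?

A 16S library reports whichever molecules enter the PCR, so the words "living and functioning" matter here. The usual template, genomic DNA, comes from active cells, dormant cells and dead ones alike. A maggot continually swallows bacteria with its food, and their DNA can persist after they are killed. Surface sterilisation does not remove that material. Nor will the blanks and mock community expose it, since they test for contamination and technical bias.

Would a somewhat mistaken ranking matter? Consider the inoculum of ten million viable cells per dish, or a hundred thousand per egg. Those cells meet no established competitors, so whichever strain starts far ahead may occupy the diet and gut first and stay ahead. Even if the balance later recovers, the larvae may already have suffered. The template must therefore give sensible proportions as well as sensible members.

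Which molecule best tracks the cell numbers she will mix? Ribosomal RNA sounds closer to living and functioning, but ribosomes per cell can differ by orders of magnitude with species and growth state. It could inflate one genus and reduce useful partners to traces. The 16S gene usually varies only from one to about fifteen copies per genome, which makes DNA the safer guide despite some signal from dead cells.

She should extract total genomic DNA by bead beating and amplify V3–V4 from that. Laboratories get mixed results when comparing the templates, so she should accept the recipe only after checking survival and weight against both planned controls. Doing worse than germ-free larvae would mean that the mixture itself is harmful.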